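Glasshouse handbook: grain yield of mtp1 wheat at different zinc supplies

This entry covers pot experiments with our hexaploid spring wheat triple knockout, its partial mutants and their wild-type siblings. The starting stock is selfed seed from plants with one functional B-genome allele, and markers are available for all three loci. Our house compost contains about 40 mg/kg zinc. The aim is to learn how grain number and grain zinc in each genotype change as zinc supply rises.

Do not use plain compost as the knockout baseline. Without zinc retention in the nodes, it already poisons male and female organs, so treated and untreated pots will both give no grain, however many you grow. Soil at 20 mg/kg also gives no selfed seed.

1. Genotype at least 30 seeds per knockout required, because recovery can be far below a quarter. Save single-allele plants, which stay fertile in compost, to maintain the stock.
2. Wash every trace of compost from the experimental seedlings' roots to prevent zinc carryover.
3. Pot them in equal volumes of sand and perlite so that the feed controls supply. Include wild-type siblings as the fertility standard.
4. Prepare the baseline feed with **0.005 µM ZnSO₄**, which is low enough to permit seed set. Supply other nutrients as 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, with 2.5 mM MES at pH 5.8. Feed three times weekly until ripe.
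5. Pilot rising zinc doses above this baseline, because the fertility threshold is unknown.
6. Examine anthers just before anthesis. Expect a length near 4 mm and pollen that iodine turns black. Short anthers and starchless pollen suggest toxicity. Alexander stain can redden dead pollen, so never use it alone.
7. Measure anther zinc before revising a feed that gives poor fertility. Values above about 230 mg/kg fit toxicity, against roughly 80–95 mg/kg in compost-grown controls.
8. Include partial mutants for grain analysis. Those with only A-genome function or one B allele can nearly double control grain zinc, but only when supplemented. Expect about 15 mg/kg in baseline knockouts.
9. Confirm that baseline knockouts set seed like their siblings before scaling up. The evidence covers few plants of one cultivar and does not separate the effects of medium and zinc.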